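A flask of hamster cells supposedly unable to make heparan sulfate can, within weeks, be full of cells coated in that sugar. Nobody knows where they originate, but the negative control then binds test proteins like its parent. My general note is that a minority with a growth advantage can quietly become the stock.

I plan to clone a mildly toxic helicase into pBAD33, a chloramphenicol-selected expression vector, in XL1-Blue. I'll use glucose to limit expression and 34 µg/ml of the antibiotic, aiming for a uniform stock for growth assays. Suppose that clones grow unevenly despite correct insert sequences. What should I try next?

Uneven growth under a burden invites the same replacement, since whatever copes best leaves most descendants. My most vigorous clones could be the counterparts of the sugar makers. Choosing them, or tightening selection, might make the helicase look gentler than it is.

The hamster cells suggest no mechanism, but pSU8 and pSW vectors do. With burdensome inserts, routine chloramphenicol can favour host IS10 landing just before cat, probably boosting resistance. This adds 1.3 kb of backbone and leaves the insert alone. Whether pBAD33 does likewise needs checking.

I'll first compare backbone digests with the starting DNA, then amplify and sequence the cat promoter region of anything enlarged. If IS10 is there, recloning alone would leave the pressure in place. I'll retransform with unaffected DNA at about 10 µg/ml, confirm that this suppresses the bare host, keep passages few, and size the backbone again.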